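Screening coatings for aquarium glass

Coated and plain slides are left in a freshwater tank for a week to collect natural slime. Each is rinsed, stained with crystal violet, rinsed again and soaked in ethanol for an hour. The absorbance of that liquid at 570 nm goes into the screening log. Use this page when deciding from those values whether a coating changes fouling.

Extract the same slides again with acetic acid before judging a coating.

1. Keep every slide, because slime on different surfaces may retain different amounts of dye, making unequal staining read alike in ethanol.
2. Cover each, even if it looks clean, with 10% (v/v) acetic acid for one hour to release leftover stain. Match the ethanol volume.
3. Read at 570 nm against acid, subtracting matching unfouled, stained slides because coatings can bind dye.
4. Compare and report both fractions. Add them only after converting to mass with solvent-matched standards, since solvent changes absorbance.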